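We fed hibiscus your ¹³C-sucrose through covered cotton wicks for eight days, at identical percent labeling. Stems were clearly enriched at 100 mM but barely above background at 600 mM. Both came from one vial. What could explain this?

Most likely the 600 mM plants took up very little solution, because from about 300 mM sucrose can crystallize along a cotton wick, even a covered one. The enrichment at 100 mM shows that the label in that vial is fine. At 600 mM, sucrose is also nearly twice as viscous as water and osmotically strong enough to draw water from the wounded tissue. Microbial slime or a sealed wound would slow it further.

Check the wicks for crystals, and the volumes consumed if you have them. At equal labeling, the 600 mM plants needed only a sixth of the volume to receive the same ¹³C, so uptake should be well below that. Sticky wrapping or crusted thread would mean that some of the loss never entered the stem.

If they really did drink, check that the labeled share was scaled up with the total sucrose by analyzing leftover solution. Then check that both groups were sampled at the same distance and side relative to the wick, since label can travel in a narrow strip. Leaves above the wick will show whether it moved on.

Next time, I'd feed both doses through a petiole. Cut off the blade, immerse the stalk at once, keep it submerged, and trim 0.5 cm after a week. Check uptake on a few spare hibiscus first. If you only need to label the stem, wick 100 to 200 mM and raise the percent labeling for more signal. Weigh reservoirs daily against a plantless blank, and change solutions every two days.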